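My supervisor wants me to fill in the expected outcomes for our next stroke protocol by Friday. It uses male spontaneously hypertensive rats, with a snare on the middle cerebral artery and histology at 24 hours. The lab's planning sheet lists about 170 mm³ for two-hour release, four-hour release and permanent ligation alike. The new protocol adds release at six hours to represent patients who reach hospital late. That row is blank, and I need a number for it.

Copying 170 down the column would assume that permanent ligation is the worst case. The flat values only tell me that reflow no longer rescues tissue. Blood returning later may add injury, with no warning at earlier times. I will enter 1.5 × 170, or about 255 mm³, as a provisional 24-hour value that may include some edema.

The evidence is thin and varies by lab, so I will pilot six-hour release beside permanent ligation and watch that flow returns. Any drug arm will need its own six-hour vehicle control.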